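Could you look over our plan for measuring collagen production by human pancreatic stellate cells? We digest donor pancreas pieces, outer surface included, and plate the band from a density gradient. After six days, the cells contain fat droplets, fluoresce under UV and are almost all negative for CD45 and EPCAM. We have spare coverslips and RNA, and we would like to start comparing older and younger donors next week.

First establish how much surface mesothelium came along. In mice it can approach a third of the cells while passing your checks. That estimate is tentative and may not hold in humans, but unequal contamination could masquerade as an age effect.

1. Assay each donor's RNA for mesothelial MSLN and UPK1B alongside fibroblast DPT.
2. Stain coverslips for GPM6A, after confirming that it labels mesothelium in human sections, and count positives among all nuclei.
3. If contamination is appreciable, validate a human purification strategy. Mouse preparations are sorted on SCA1, which has no direct human ortholog.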